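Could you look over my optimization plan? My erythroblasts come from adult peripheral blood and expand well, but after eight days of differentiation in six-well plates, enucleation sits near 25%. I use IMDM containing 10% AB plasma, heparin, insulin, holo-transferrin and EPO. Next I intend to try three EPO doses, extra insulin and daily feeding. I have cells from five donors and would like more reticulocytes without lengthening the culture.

Tuning supplements and feeds is the customary response, but it leaves every well in IMDM, which may itself be the constraint. Its nutrient and salt levels depart from those in blood, and your plasma does not remedy that. Moving to human plasma-like medium (HPLM) can take day 8 enucleation from around a quarter to over half, with more cells as well. This has little independent confirmation, so make it your first experiment.

Divide cells from at least three donors between IMDM and HPLM at equal density. Give both 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum. In HPLM these suffice, with the serum mainly providing cholesterol, so you can drop insulin and heparin. If you prefer to retain 10% plasma, use it in both arms with 4 U/mL heparin.

Feed on days 3 and 6. On day 8, score CD235a-positive, DRAQ5-negative cells and check cytospins. Keep the base with the higher yield, calculated as viable cells × enucleated fraction ÷ cells seeded, leaving extruded nuclei out of the count.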